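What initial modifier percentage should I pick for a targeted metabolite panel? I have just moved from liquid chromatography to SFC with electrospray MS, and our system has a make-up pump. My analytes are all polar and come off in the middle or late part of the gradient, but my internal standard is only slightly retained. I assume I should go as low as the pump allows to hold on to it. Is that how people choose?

Choose from your first analyte instead. Find its eluting composition, accounting for gradient delay, and subtract a few points, so that 13% suggests starting around 9%.

Going very low leaves your standard eluting in mostly CO2, where electrospray can pulse even with make-up. Retention looks fine, yet the denominator of every result fluctuates.

The evidence is thin and systems vary, so run about six spiked samples' worth of replicate injections from one pool at each start, comparing area and ratio scatter. Check that early analytes still separate. If the standard becomes unretained, pick one eluting among your analytes.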